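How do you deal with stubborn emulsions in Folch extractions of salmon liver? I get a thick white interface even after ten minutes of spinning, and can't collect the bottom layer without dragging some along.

That white layer is most likely precipitated protein holding solvent and phospholipid, so aim to remove it before you split the phases. Homogenize in 20 mL of 2:1 chloroform/methanol per gram of liver, then pass it through solvent-rinsed filter paper or glass fiber and rinse the residue with a little more solvent. Add 0.2 volumes of 0.88% KCl to the filtrate, invert gently rather than vortexing, and spin for 10 minutes at about 1,000 to 2,000 g, within your glass tubes' rating.

The next suspect is the solvent ratio, which should finish near 8:4:3 chloroform/methanol/water, counting the liver as roughly 75% water. Overloading also encourages emulsions, so if you used much less than 20 volumes, split the sample and top up in those proportions. Prodding the interface helps you tell these apart. A solid or stringy disc is protein and won't spin away, while a milky, mobile band is a true emulsion.

For the tubes you have now, filter out any solid material and let the phases separate again. For a true emulsion, add KCl if you used plain water, then methanol a few drops at a time, and respin. Go easy, because too much methanol merges the phases. A swinging bucket rotor with the brake off gives the tidiest interface.

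To collect, take off the upper phase and slide a glass Pasteur pipette down the wall, expelling a bubble as you pass the interface to keep the tip clear. Leave the last 10% behind, re-extract with 86:14:1 chloroform/methanol/water, and pool the lower phases. That second pass matters if you want the phospholipids.

If it remains a struggle, switch to the Matyash MTBE extraction, which puts the lipids on top and pellets the protein, and compare recovery on a few samples. Either way, add about 0.01% BHT to the solvent and dry under nitrogen, since salmon lipids oxidize readily.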